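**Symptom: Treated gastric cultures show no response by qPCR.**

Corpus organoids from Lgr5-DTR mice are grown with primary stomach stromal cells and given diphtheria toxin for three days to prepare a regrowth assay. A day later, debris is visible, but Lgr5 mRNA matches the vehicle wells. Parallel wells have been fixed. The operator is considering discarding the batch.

**Action:** Count cells before discarding anything. Stain the fixed wells for gastric intrinsic factor (GIF), confirm that controls contain chief cells, and calculate 1 − (GIF+ cells per organoid ÷ vehicle mean). Near-total loss, backed by morphology, indicates success.

**Reason:** In the intact corpus, survivors apparently upregulate Lgr5 in response to stromal R-spondin 3. This can completely conceal ablation from qPCR and also confounds in situ hybridization. Reports are inconsistent and cultures may differ, so follow Lgr5 alongside GIF counts over time before relying on it.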